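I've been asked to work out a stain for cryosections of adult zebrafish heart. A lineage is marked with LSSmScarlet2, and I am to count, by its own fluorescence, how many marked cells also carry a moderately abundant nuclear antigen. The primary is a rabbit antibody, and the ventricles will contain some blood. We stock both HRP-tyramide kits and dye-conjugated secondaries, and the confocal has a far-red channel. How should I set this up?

The obvious worry is the secondary binding the fish's own immunoglobulin, but with a rabbit primary I can use an ordinary cross-adsorbed anti-rabbit and move on.

More important is that I need two signals from one section, and one is already there before I start. Whatever I apply to prepare for the second will also wash over the first. Routine doses are chosen to suit the stain, so they promise nothing about a protein that has to keep working.

If I pick tyramide, the blood will push me towards a peroxidase block, and the reporter will sit in that bath too. Marked cells could drop out of my count, or only the brightest remain, and I would be describing a skewed fraction of the lineage. I don't know how large the loss would be in fixed fish heart, but I have good reason to suspect one. Even 0.3% hydrogen peroxide, for 15 minutes at room temperature, can extinguish LSSmScarlet2 completely.

So I'll use a far-red conjugated secondary and no peroxide. I'll start with three 5-minute PBS washes, then an hour in 5% normal serum with 0.3% Triton X-100, then the primary. Before staining the series, I'll image one field before and after the whole procedure at identical settings, alongside a section kept in buffer. Background-subtracted intensity should hold up, and I should be able to find the same dim cells again.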